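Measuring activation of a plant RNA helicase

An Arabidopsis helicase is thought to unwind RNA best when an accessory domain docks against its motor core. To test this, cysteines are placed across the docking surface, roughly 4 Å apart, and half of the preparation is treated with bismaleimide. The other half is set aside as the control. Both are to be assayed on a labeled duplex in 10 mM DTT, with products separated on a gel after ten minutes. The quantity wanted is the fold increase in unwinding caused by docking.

A quick ratio of the two lanes could badly understate the effect of docking. Such close cysteines can form a disulfide that persists in 10 mM DTT, so assume the control is already docked. Try 10–500 nM enzyme and sample within the first minute, before both reactions finish.

Make the reference by crosslinking immediately after thorough reduction and removal of reductant. Then assay it beside untreated mutant and wild type in 0, 10, 25, 50, 100 and 150 mM fresh DTT. Because bismaleimide resists reduction, a decline confined to the untreated mutant indicates a disulfide, while a shared decline suggests general inhibition.

Adopt the mildest treatment that brings the untreated-to-crosslinked ratio to a low plateau, provisionally 100 mM at pH 8 for 30–60 minutes at room temperature. Maintain that concentration in both unwinding reactions, or substitute a single-cysteine variant if it is not tolerated. Confirm reduction by mass spectrometry after acid quenching and denaturing alkylation.

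Opening may take upward of 50 mM DTT, although support for this is indirect and limited to one helicase.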